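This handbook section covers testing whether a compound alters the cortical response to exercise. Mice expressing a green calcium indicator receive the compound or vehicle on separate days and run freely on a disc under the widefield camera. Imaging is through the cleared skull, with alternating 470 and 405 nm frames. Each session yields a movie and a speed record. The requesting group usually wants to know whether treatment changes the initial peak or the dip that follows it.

1. Give both compound and vehicle to GFP-only mice matched for surgery, expression and optics. Through the skull, hemodynamics alone can create a rapid peak and a slow dip at running onset, and a drug may alter either.

2. Use glass windows in all groups where feasible. Glass largely removes the rapid artifact, but the slow one remains, so keep the controls.

3. Apply one pipeline to every animal, using ΔF/F = (F − F0)/F0 with a pre-run baseline F0. Compare similar speeds, because treatment may change how mice run.

4. Inspect corrected GFP traces early and late under each treatment. The 405 nm channel experiences different absorption and penetration, so it can miss the artifact. Evidence on how often this happens is sparse, and flat GFP traces are your local check.

5. For each region, subtract the compound-minus-vehicle change in GFP mice from that in indicator mice. Bootstrap animals and then onsets. Report a calcium effect only when it clearly exceeds the control change, since differences in brightness make the subtraction approximate.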